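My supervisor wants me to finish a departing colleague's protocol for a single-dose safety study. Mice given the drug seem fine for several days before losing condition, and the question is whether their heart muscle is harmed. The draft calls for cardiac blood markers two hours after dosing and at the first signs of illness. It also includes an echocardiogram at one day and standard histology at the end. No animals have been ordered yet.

Could a damaged heart pass every test in this draft? I think it could. Marker release might begin after the first bleed and fade before the second. Imaging and histology look like a safety net, yet pumping function and light microscopy can both appear normal in mice with injured hearts.

The change that matters most is to draw blood while the mice still seem fine. I will replace the two bleeds with ones near 24 and 48 hours, and ask for an extra group at 6–8 hours. The one-day sample should catch a rise that ends early, and the two-day sample covers a later one. Laboratories have not found a consistent duration, and our drug may behave differently again, so I will propose a small time course to check.

I will specify parallel vehicle controls, identical handling and no cardiac puncture. Some tissue from each heart goes into glutaraldehyde for ultrastructure, even from mice euthanized later on welfare grounds. Finally, I will write in that raised troponin stands even if the scans and slides are normal.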